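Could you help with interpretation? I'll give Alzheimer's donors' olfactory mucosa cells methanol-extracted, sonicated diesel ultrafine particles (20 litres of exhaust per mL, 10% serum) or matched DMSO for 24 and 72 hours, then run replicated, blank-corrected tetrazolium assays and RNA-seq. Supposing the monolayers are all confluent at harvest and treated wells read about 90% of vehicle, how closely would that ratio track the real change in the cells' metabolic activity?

The detail I'd notice is the diesel material, because soot absorbs light and can bind formazan. However, methanol extraction tends to recover the organic fraction more efficiently than the soot, and matched particle-containing blanks remove the remaining added absorbance, so I would expect little distortion. Confluence in both groups also makes a large difference in cell number unlikely, and the DMSO is shared.

With readings in the assay's linear range, the ratio should track the real change reasonably well. Read 90% as roughly a 10% fall in tetrazolium-reducing activity per well, with the precision set by your replicates. That is a mild metabolic effect, leaving largely viable cultures suitable for RNA-seq.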